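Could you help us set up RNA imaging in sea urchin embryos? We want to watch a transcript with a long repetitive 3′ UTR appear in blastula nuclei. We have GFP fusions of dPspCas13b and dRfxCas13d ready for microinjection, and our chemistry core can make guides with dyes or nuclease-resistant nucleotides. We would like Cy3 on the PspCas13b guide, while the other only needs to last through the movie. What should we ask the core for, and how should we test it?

Every spot you record depends on Cas13 recognizing its guide's direct repeat, so the two ends of a guide are not equivalent. Keep the repeat native and put all additions on the free spacer end. Cy3 on the PspCas13b repeat can eliminate labeling, while the same dye on the spacer generally improves it. The Cas9 habit of treating both ends alike is therefore risky.

1. Map each guide. The spacer lies at the 5′ end for PspCas13b and at the 3′ end for RfxCas13d.

2. Request 5′ Cy3 and an unmodified repeat with a 3′ hydroxyl for PspCas13b. Adding 2′-O-methyl phosphorothioate (MS) to the first three spacer nucleotides is optional. For RfxCas13d, request MS on the last three spacer nucleotides only.

3. Have the core make the dye guide on an ordinary support, coupling Cy3 as the last phosphoramidite and deprotecting mildly. Reacting its NHS ester with a 5′ amino linker also works. Purify by HPLC.

4. Preassemble about 5.6 µM dPspCas13b with 8.4 µM guide, and try the same for dRfxCas13d as a first guess. Inject zygotes, scaling the zebrafish volume of about 1 nL far down for your small eggs.

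5. Titrate for signal-to-noise, including threefold less guide. Expect extra dPspCas13b to add background, whereas extra dRfxCas13d may help.

6. Run unmodified and non-targeting guides in parallel. Count nuclear puncta in the GFP channel, omit the larger nucleolar aggregates, and verify by single-molecule FISH. Cy3 only reports delivery, and its cytoplasmic dots may be nonspecific.

Don't abandon dRfxCas13d if its plain guide shows nothing, since it may need the modified one. This advice comes from zebrafish, and the warning about the repeat is established only for Cy3 on one PspCas13b guide. Your side-by-side controls will show whether the benefit carries over to urchins.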